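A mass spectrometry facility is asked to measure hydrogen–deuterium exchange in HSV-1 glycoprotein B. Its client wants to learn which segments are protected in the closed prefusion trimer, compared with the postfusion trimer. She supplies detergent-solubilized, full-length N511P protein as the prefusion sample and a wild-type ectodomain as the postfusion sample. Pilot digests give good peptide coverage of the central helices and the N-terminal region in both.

The usual practice is to treat a proline mutant as the prefusion reference, but here that would measure exchange in an open, primed intermediate.

**Question 1. Why does N511P give the wrong reference?**

The central helix is straight in both closed and postfusion gB, and kinks near 511 in between. A proline probably destabilizes both straight forms. Exchange around the splayed helices would then be wrongly attributed to the closed trimer.

**Question 2. What should the client supply instead?**

She should extract wild-type residues 31–904 in DDM/CHS at pH 8, expecting around four in five trimers to be closed. Because all molecules contribute to the exchange signal, she should also prepare S392C/A527C without added prolines. Its disulfide holds the population closed, although peptides near 392 may reflect local distortion.

**Question 3. How can she confirm the state?**

These expectations rest on little evidence, so she should classify aliquots by cryo-EM, looking for straight helices and a sealed apex matching wild type. Antibody binding may not distinguish closed from primed.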